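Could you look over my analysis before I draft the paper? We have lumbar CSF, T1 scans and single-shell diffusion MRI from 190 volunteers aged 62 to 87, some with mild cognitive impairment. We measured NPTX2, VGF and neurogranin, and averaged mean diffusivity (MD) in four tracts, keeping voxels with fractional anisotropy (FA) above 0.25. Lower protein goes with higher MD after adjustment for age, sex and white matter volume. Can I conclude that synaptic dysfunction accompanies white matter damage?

Check ventricular size first. Large ventricles may dilute your proteins while letting more CSF into white matter voxels. CSF has about four times the diffusivity of white matter, so a little raises MD. Together these effects could produce your negative slope, despite the FA cutoff and the white matter covariate.

Measure total ventricular and intracranial volumes on the T1 scans. Regress the first on the second and call the standardized residual V. See how V relates to each protein and each tract's MD. Then, for all twelve pairs, fit MD ~ protein + age + sex + white matter volume, with and without V, in the same volunteers. One protein may hold while another fades.

Report both coefficients, their confidence intervals and the attenuation, 1 − (coefficient with V / coefficient without V). Repeat without the impaired volunteers.

A stable coefficient supports an association independent of ventricular size. One that shrinks substantially cannot be separated from ventricular enlargement. That does not prove artifact, because enlargement also reflects real neurodegeneration.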